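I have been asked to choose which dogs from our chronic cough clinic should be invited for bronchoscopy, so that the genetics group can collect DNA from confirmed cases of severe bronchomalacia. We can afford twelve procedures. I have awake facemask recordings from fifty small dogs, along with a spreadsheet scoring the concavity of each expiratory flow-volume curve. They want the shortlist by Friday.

Ranking by concavity could discard the very dogs we need. Severe collapse can cause a quick emptying followed by prolonged, feeble flow, which moves too little air to shape the loop. I'll return to flow-time and volume-time plots and look for that tail. For five to ten steady breaths per dog, I'll calculate the share of expiratory time remaining once flow drops below 25% of its peak. Medians above 0.14 make my provisional list, after I exclude leaks and pauses. That cutoff is unvalidated here, so I won't label the others unaffected.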